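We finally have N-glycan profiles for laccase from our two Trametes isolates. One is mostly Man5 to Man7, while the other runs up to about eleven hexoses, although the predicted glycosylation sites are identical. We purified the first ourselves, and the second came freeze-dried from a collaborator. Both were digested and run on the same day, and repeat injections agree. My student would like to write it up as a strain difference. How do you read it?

I wouldn't call it a strain difference yet, because strain is confounded with culture and purification. Repeat injections only show that the measurement is reproducible.

Medium and harvest age are my first suspects. Medium affects how far Aspergillus fumigatus extends its glycans and might in Trametes too, while secreted mannosidases can trim glycans in older cultures. Purification can also select different glycoforms or isoenzymes. Alternatively, the freeze-dried sample may contain free hexose oligomers from the broth or a stabiliser.

Ask your collaborator for their medium, protocol and additives, then run both samples without PNGase. If the larger peaks persist, they're contaminants, so buffer exchange and repeat. Alpha-mannosidase digestion will test whether they're mannose, and a gel will check protein purity.

Then grow both isolates side by side in one batch of medium, three cultures each, and harvest and purify identically. If the difference holds, your student has a case. Without that comparison, report two differing preparations.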